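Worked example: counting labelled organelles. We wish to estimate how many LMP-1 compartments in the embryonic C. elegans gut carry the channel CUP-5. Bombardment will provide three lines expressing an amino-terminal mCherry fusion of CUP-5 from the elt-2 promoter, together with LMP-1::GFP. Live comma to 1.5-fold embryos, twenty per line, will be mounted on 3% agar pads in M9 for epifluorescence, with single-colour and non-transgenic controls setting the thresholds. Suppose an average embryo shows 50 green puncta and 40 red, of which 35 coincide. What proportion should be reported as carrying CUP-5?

Counting coincident puncta works best in flat cultured cells that hold still, have little background and have had time to mature their fluorophores. Your embryos meet those needs reasonably well. Twitching begins after your window, elt-2 has been active for several hours, and your non-transgenic controls address gut granule autofluorescence.

The property they lack is thinness, so epifluorescence could superimpose unrelated organelles. As a rough estimate, 40 red puncta, each with a matching radius of half a micrometre, cover about 30 square micrometres of a gut projecting over a few hundred. That gives chance overlap of around 10%, far short of what you see, and allowing for it would lower the estimate by only a few points.

I also considered whether mCherry could misfold or missort CUP-5, since channels of this family carry sorting signals in their cytoplasmic tails. Serious misfolding should give a reticular ER pattern, and missorting should give surface staining or many red puncta lacking LMP-1. Instead, 35 of 40 red puncta are LMP-1 positive, as expected for a lysosomal channel. Expression from elt-2 could shift the detectable fraction somewhat, but agreement among your three lines would argue against a strong dose effect.

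Your question concerns LMP-1 compartments, so the green puncta are the denominator. Report 35 of 50, or 70%, as carrying detectable mCherry::CUP-5, calculated per embryo and summarised by line. The other ratio, 87.5%, is the share of CUP-5 puncta that carry LMP-1.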